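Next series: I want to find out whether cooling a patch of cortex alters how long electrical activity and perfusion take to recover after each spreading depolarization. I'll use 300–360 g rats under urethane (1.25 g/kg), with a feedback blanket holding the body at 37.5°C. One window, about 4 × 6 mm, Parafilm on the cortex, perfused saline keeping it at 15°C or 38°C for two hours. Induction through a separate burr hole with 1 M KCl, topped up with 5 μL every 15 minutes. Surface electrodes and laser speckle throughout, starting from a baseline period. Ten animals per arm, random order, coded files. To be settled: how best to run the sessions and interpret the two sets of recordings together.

If this series gave a wrong answer despite clean controls, I would look first at how recovery was defined. Cortex at 15°C has lower electrical amplitude and usually lower flow before any wave arrives, so against a warm baseline it might never seem to recover. That error could be large, but your continuous recordings let you avoid it by referring each wave to activity at the target temperature.

Next I would ask whether the arms experienced different wave histories. Sustained KCl produces repeated depolarizations, and one may arrive before the last has resolved. The separate burr hole should keep induction comparable, but cooling may slow or block entry into the window. This matters mainly for closely spaced later waves, and the first wave gives you a comparison free of carryover.

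The blanket also cannot reveal a change in blood pressure. To explain your result, pressure would have to differ substantially and persistently between arms. Cooling just 24 mm² of cortex in a warmed rat of this size is unlikely to do that, and both arms share the anaesthetic.

The design should answer your question, so go ahead. Verify temperature beneath the Parafilm, keep the film flat and the saline depth steady, and record a stable baseline at the target temperature before applying KCl. Use DC-coupled recording to identify waves even when spontaneous activity is small, and take speckle measurements beside the electrode, avoiding large vessels. Time both recoveries from local wave onset to predefined thresholds relative to that baseline, scoring hyperaemia separately from the prolonged oligaemia. Report the first wave separately, along with wave counts, and treat interrupted recoveries as censored. I expect slower recovery with cooling. Parallel delays would fit generally slowed restoration, while a disproportionate perfusion delay would suggest an additional vascular effect.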